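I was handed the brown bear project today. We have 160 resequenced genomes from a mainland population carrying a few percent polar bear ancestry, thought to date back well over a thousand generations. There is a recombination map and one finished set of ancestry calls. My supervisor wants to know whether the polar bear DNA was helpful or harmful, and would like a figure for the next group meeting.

The natural first move is to plot ancestry against recombination in tract-sized windows. But what would I be plotting? Old tracts are short, and the caller will mostly catch the longer ones in cold regions. That could create a negative slope resembling a benefit, and more bears would only tighten it.

So I need other callers, with both posterior averages and thresholded frequencies. I'll put these and log recombination on a regular grid, then take maximal overlap Haar wavelet coefficients for each chromosome. Their mean squares give me variance by scale, and their correlations give me agreement by scale. I'll weight by chromosome length and jackknife over chromosomes.

My first figure should show caller against caller. I anticipate little agreement until I reach megabases, though that expectation comes from human maps and needs checking in bears.

Only then will I bring in recombination. A positive correlation at trustworthy scales, stable across settings and not explained by gene density, would suggest harm. A negative one at 100 kb stays suspect, especially if it moves with the threshold.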